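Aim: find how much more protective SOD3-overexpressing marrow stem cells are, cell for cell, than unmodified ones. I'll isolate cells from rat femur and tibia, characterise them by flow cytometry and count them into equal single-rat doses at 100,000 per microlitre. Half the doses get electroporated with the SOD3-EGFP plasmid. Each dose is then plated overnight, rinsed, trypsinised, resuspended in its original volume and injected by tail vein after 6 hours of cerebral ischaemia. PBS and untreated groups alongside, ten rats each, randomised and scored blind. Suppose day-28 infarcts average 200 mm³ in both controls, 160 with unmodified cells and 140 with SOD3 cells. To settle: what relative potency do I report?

The tempting calculation is 60 mm³ spared against 40, giving 1.5-fold. For that to hold cell for cell, I need both groups to receive equal numbers of living cells, so I'll follow a dose from the count to the syringe.

The count happens before electroporation. Losses from plating and trypsinising should roughly cancel, but electroporation affects only one arm, and it commonly kills a substantial fraction of primary marrow cells, roughly 20 to 50% depending on conditions. Those cells fail to attach and are rinsed away, while the survivors may also divide less overnight. Resuspending in the original volume doesn't restore their number. The final suspension could even show excellent viability, because the dead cells have already gone.

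That is enough to change the answer. If the SOD3 rats receive 70% as many cells, the benefit per cell is 1.5/0.7, or about 2.1-fold. With half as many, it is threefold. The error could match or exceed the improvement being measured.

Those corrections also assume that protection rises in proportion to dose. Salvageable brain is finite, so the response may flatten, and a ratio of effects at one dose needn't equal the ratio of doses giving the same effect.

I therefore wouldn't report a cell-for-cell potency from this design. I'd report infarct reductions of 30% and 20% for preparations made from equal starting numbers, noting that 1.5-fold probably understates the advantage per cell. To get potency, I'd electroporate in bulk, count viable cells after the overnight recovery and harvest, and match doses immediately before injection. I'd run several doses of each preparation and compare the numbers needed for equal protection, including an EGFP-only electroporated arm to attribute the gain to SOD3.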